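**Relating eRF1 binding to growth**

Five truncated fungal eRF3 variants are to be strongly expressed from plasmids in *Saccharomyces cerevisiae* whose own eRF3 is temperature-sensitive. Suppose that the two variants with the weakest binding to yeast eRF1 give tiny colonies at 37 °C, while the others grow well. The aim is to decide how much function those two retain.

These plates alone may underrate them. Weak binders can grow better after resident eRF3 is depleted, possibly because it competes for eRF1 or because the variants are heat-sensitive. For self-assembling proteins, resident copies can also disguise defects, so good scores need checking too.

Outcomes vary among laboratories, so test your own variants. Put chromosomal eRF3 under a tet-OFF promoter, use selective plates containing 7.5 μg/ml doxycycline, and verify depletion by blot. Incubate at 37 °C and 30 °C. Report recovery only at 30 °C as heat sensitivity, and otherwise use the depleted host's score.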